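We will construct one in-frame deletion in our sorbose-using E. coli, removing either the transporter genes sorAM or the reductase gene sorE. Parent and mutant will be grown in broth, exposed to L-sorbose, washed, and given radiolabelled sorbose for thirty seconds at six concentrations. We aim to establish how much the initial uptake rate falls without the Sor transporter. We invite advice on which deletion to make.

At first sight this resembles a design in which a knockout is trusted to shut a whole pathway. Such designs fail when a parallel supply keeps the pathway running unseen. A sorAM mutant can go on growing on sorbose, probably thanks to other phosphotransferase systems, which is why a study of the sugar's nutritional value should delete sorE and assess sugar sensitivity separately.

That error requires treating loss of the transporter as loss of all sorbose use. Here uptake is itself the subject, and is measured directly. Whatever enters by other carriers belongs in the answer, since the authors ask how far the rate falls without this one. A sorE mutant would retain the very transporter under study. I recommend deleting sorAM and proceeding with the assay as written.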